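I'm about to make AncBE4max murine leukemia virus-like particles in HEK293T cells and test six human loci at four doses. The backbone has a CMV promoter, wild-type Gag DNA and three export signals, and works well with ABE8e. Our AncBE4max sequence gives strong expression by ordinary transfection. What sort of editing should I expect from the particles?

Both of your encouraging precedents involve a different protein from the one you're about to make. Once a cargo is fused behind a carrier, its production depends on the carrier's coding sequence too. A very active cargo can conceal a shortfall, because a little does the job.

ABE8e may be just such a forgiving passenger, while AncBE4max will probably be undersupplied behind wild-type Gag. I can't give you a percentage, but expect less editing than this editor can deliver. Your curve might even flatten and suggest an enzymatic ceiling. Helper Gag-Pol makes particles without any cargo, however, so poorly filled particles could simply be saturating uptake.

Native Gag codons can limit this fusion, so build a second version with human-optimized Gag and identical amino acids. Expect about double the editor content. Editing may roughly double at your most responsive loci, with less improvement elsewhere.

Produce the two together, starting with 400 ng envelope, 3,375 ng unchanged helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask. Use Cas9 and p30 capsid ELISAs to tell fuller particles from more numerous ones. Run your four doses with each, then compare locus by locus at a matched dose before judging the deaminase.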